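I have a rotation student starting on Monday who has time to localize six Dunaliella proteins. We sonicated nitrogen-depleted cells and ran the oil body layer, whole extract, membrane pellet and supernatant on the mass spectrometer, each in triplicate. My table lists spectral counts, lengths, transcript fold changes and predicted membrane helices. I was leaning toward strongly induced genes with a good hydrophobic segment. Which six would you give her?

I would give her mostly the proteins that dominate the oil body layer. Induction alone is a weak guide, and real residents may have no hydrophobic segment.

Take proteins seen in every oil body run with two peptides or more. Calculate count over length, normalize to the sum for that run, and average. Shortlist the highest 10%, then add those unique to oil bodies, over tenfold enriched against some control, over fivefold induced or with lipid-related homologs. Strike obvious contaminants, such as photosystem subunits, and order everything by abundance. Between neighbors, favor the one enriched against every control.

Make sure about two of her six are abundant but unenriched. Even the major lipid droplet protein can look flat against all three controls in a workable sonicated sample. Don't use its ratio as a bar or repeat the isolation because of it. You need it to be plentiful, and the droplets to look intact when stained.

This advice has little testing behind it, so have her counterstain neutral lipid for every fusion, and expect more misses than hits.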